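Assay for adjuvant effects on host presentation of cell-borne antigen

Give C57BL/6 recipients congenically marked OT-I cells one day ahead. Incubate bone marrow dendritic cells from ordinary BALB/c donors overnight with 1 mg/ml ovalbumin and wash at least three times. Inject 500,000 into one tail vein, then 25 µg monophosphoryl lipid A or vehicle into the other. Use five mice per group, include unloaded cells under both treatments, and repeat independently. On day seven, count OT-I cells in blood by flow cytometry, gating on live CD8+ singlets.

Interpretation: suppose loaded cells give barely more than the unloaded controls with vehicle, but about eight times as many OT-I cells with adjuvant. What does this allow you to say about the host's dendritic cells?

OT-I cells recognise SIINFEKL on H-2Kb, which BALB/c cells lack. The injected cells can therefore neither present the epitope to them nor hand over suitable ready-made complexes. Antigen-dependent expansion requires ovalbumin to reach H-2b cells, overwhelmingly those of the host, among which dendritic cells are the main cross-presenters. Unloaded cells with adjuvant account for expansion due to inflammation alone.

The main alternative is that monophosphoryl lipid A acts on the injected cells. They have functional TLR4, and using the opposite vein does not keep the adjuvant away from them. However, their maturation cannot improve presentation on a molecule they do not possess. They would have to act indirectly, through cytokines, a stronger alloresponse or better antigen delivery. To explain most of an eightfold rise, those effects, from the fraction of 500,000 cells reaching lymphoid tissue, would have to outweigh a systemic dose acting on the much larger host population, including the very cells that contact OT-I. A contribution is possible, but dominance is unlikely, particularly as both groups receive the same antigen load.

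Free ovalbumin could also make the response appear cell-borne when it was not. Three ordinary washes should leave roughly nanograms per injection, however, well below the amounts of soluble protein usually needed for strong priming.

Provided the unloaded adjuvant group stays near baseline, the result supports the conclusion that host antigen-presenting cells, most likely dendritic cells, acquire antigen from the injected cells and cross-prime much more effectively with adjuvant. Host dendritic cell activation is the likeliest explanation. The weak vehicle response does not show that transfer was absent, since presentation by resting cells can cause abortive division with little accumulation by day seven. The assay measures the overall gain in host priming, without separating improved uptake, costimulation and cytokine support.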